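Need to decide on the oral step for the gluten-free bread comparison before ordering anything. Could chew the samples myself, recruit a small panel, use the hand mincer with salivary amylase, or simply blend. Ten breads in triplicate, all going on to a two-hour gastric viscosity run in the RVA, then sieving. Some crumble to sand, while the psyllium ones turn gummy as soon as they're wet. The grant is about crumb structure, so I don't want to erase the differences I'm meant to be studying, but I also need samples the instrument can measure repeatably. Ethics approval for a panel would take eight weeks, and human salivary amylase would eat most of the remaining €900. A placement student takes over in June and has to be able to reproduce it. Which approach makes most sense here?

Use the hand mincer, with inexpensive porcine pancreatic alpha-amylase replacing the human enzyme. It preserves more structure than blending, transfers to a student better than your chewing, and avoids the wait for a panel.

Start with a 4 to 5 mm plate, then mix in 1 ml of simulated salivary fluid per gram for two minutes at 37 °C, with amylase at 75 U/ml in the final mixture. Mince before wetting so the psyllium breads don't clog it.

Pilot the sandiest and gummiest breads in triplicate. If a lump rides around with the RVA paddle, try three evenly spaced vertical plastic baffles (1 × 1 × 50 mm) inside the cup for it to break against. Check paddle clearance, use them for every bread and treat viscosities as comparative. Expect brief spikes as fragments catch. Failing that, give every bread the same brief dispersion in gastric fluid, sacrificing some structure.

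Buy one enzyme lot and film the method for the student. Human amylase is only worth buying for a small cross-check if starch digestion becomes a main outcome.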